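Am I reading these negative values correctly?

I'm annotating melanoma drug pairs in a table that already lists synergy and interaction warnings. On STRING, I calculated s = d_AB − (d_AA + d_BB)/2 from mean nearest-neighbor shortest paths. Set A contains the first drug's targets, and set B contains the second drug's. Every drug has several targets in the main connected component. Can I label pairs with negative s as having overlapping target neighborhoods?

Yes, you can. Separation misleads when a pair's pooled targets are compared with toxicity genes and closeness is taken as danger, because synergistic pairs without warnings tend to be nearer to both toxicity and disease genes. Your two sets are the drugs' own targets, and your label only describes their relative position, which is what separation measures.

Go ahead with the usual reading. Label negative values as overlapping and positive values as separated, treating values near zero as borderline. Report the network version, edge threshold and source of the targets.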